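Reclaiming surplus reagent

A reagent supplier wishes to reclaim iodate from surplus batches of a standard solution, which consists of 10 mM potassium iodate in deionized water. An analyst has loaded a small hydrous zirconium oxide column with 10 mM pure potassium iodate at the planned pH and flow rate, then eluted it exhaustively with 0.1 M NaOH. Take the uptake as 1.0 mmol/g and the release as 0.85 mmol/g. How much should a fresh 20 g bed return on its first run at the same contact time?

A recovery figure belongs to the conditions under which the oxide was loaded, so begin by comparing the test solution with the intended feed. Concentrated iodate without competitors leaves a portion that alkali does not remove. That portion largely disappears when the feed is more dilute and contains sulfate, which may compete for the irreversible sites. For such a feed, neither the percentage retained nor the amount retained per gram in a pure-iodate test would carry over.

Here the surplus standard is itself 10 mM pure iodate, and the pH and contact time also match. The analyst's measurement therefore applies directly.

Recovery is the amount released divided by the amount bound, or 0.85/1.0 = 85%. At saturation, the bed will hold 20 g × 1.0 mmol/g = 20 mmol. Elution should return about 17 mmol and leave about 3 mmol on the solid. The supplier can plan its first run on those figures.

Before reuse, rinse the bed and pass 0.1 M HCl until the effluent reaches the inlet pH. Record recovery for later runs separately.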